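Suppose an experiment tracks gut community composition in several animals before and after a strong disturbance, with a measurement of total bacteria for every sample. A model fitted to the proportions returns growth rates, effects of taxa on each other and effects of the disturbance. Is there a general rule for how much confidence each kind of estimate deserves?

Compute the variance of total load divided by its mean, and distrust relative growth rates if it is about 1 or greater. Under such swings, log-ratio and absolute Lotka-Volterra fits tend to match best on disturbance effects, tolerably on interactions, and possibly not at all on growth. Inspecting the equation would mislead you, since interactions are the only term that load multiplies.

Support for this ordering is limited. Verify it by fitting both versions with ridge, expressing both against one reference taxon, and correlating each kind of coefficient separately.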